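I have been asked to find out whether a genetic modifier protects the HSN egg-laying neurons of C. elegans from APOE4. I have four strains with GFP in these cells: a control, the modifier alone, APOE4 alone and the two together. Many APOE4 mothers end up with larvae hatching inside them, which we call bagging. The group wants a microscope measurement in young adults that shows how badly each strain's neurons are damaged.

These images arise from GFP filling a cell, so what I see depends on the reporter as well as the neuron's health. APOE4 dims it. A modifier can also mislead me, as deleting ptl-1 makes somas look larger and fainter without increasing bagging. Blebs and missing processes can track dysfunction, but they do not appear consistently.

I therefore need the route of the proximal axon, the roughly 11 µm between soma and vulval muscles. Odd routes look like guidance mistakes, yet they accumulate in adulthood. Ignoring them would cost me the signal.

I will sterilize all four imaging groups with FUdR from mid-to-late L4, because larvae may distort the neuron and dropping bagged mothers would remove the worst cases. On adult day 3, I will image 80–100 animals per strain and hide their identities.

Controls will teach me the two normal forms: a thick anterior segment turning ventrally at a right angle, or a thin segment heading straight ventrally. Any extra turn near 90°, atypical stretch near 45° or anterior hook is abnormal, even in an unbroken axon. I will divide abnormal by scored axons, compare strains by chi-squared test, and trace lengths, expecting affected axons to be longer.

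Blebbing, beading and absent processes or cells get their own tally. Before calling a cell missing, I will look for it with differential interference contrast optics.

Each readout should rank the strains much as bagging does in unsterilized siblings, with the modifier alone near control. That check matters because the approach rests on one laboratory's qualitative scoring of populations.

Finally, I will image L4 and day 1 animals and measure soma distance from the vulva and nerve cord. Defects at L4 or displaced somas would suggest a developmental cause. Otherwise I will report age-related axon dysmorphia, without claiming cell death.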